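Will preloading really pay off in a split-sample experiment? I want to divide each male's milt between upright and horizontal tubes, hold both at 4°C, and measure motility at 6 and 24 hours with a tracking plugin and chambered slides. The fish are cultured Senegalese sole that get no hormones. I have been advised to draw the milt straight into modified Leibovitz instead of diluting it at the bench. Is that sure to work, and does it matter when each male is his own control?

Yes, you can rely on the benefit, because it is established for your fish, medium and storage conditions. Milt collected dry and diluted a few minutes later has lower motility, and fewer samples retain any movement at 6 or 24 hours. Splitting the sample does not help with that, since both halves inherit the loss, and two motionless tubes tell you nothing about orientation.

It will not make every sample good. Expect roughly a third of the sperm to swim in samples that move at all, and expect a decline within 6 hours. Some males will give too little usable milt, so strip spares.

Put 200 µl of modified Leibovitz in a 1 ml syringe and draw 50 µl of milt directly into it, along with any urine. Keep it over ice. Within about 30 minutes, activate 1 µl with 19 µl of seawater and reject samples with little or no movement. Divide the rest between your two tube positions, refrigerate them, and count any later zeros as results.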